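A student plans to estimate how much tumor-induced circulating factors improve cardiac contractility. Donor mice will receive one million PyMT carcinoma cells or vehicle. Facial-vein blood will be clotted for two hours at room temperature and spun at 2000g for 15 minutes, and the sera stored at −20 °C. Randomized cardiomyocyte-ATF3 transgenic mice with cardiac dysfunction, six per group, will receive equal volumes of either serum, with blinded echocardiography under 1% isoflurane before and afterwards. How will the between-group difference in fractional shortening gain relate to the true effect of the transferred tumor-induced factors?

Serum transfer was established with antibodies and other stable, soluble substances. It relies on the active material remaining in the liquid after clotting, surviving storage and acting without donor cells. Tumor-induced cytokines and other secreted proteins generally meet these conditions. Two hours at room temperature and storage at −20 °C may reduce some labile mediators, but erasing the effect would require losing most of the activity, which is unlikely with short storage and little refreezing. Clotting, centrifugation and freezing without cryoprotectant also make transfer of viable tumor cells improbable.

A more immediate concern is that injection, volume loading or ordinary serum components, including growth factors released by platelets, could improve fractional shortening on their own. However, control recipients receive the same volume of identically prepared serum and undergo the same handling and light anesthesia. Even a sizeable nonspecific improvement would appear in both groups and subtract out. It would hide the tumor effect only if control serum restored function so completely that no room for improvement remained, which is implausible in mice with ongoing transgene-driven dysfunction.

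Tumor-bearing donors could also have more platelets or leukocytes and so release somewhat more material during clotting. That excess would have to be strongly cardioactive after dilution in the recipient to matter, and nothing given suggests this. It would in any case be a tumor-induced difference in the transferred serum.

The between-group difference in fractional shortening gain should therefore be a fair estimate of the true effect of the transferred tumor-induced factors, without an expected systematic inflation or reduction. It applies to the serum dose and schedule used, and need not equal the effect of continuous exposure in a mouse carrying its own tumor.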